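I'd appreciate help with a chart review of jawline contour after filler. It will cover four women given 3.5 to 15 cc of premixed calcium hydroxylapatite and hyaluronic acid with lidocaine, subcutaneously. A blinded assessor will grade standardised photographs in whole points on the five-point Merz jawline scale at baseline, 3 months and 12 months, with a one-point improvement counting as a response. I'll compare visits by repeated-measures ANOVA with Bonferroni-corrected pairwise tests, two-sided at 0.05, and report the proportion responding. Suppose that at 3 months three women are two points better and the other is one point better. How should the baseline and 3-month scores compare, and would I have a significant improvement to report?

Scores will be better by a mean of 1.75 points, with all four women responding, but you would not have a defensible claim of statistical significance.

Your software may well say otherwise. Changes of 2, 2, 2 and 1 have a standard deviation of 0.5, giving a paired t of 7 on three degrees of freedom. That is p of about 0.006, or 0.018 after correction for three comparisons.

Does the normality assumption matter here? With a larger sample it often would not, but that small p-value depends on treating four whole-point changes as normally distributed, and coarse grading can make them look artificially consistent. An exact sign or signed-rank test has only 16 possible sign patterns. Even with everyone improving, the smallest two-sided p is 2/16, or 0.125, before correction.

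Report a descriptive case series with each woman's scores and four of four responding (exact 95% interval roughly 40 to 100%). An exact test with your correction needs at least seven women, all improving, to reach significance.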